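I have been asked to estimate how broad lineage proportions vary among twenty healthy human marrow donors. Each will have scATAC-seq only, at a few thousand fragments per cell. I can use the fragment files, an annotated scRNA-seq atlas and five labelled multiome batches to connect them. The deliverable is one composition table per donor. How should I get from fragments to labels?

I will be classifying individuals from a small sample of a very large set of possible sites. In that regime, whether a particular site shows up is largely chance, while totals over groups of sites are more repeatable. If I default to peaks, I give the classifier the patchiest version of each cell. Its mistakes will move cells between lineages, and even modest leakage from an abundant lineage could inflate a rare one.

That reasoning cannot tell me whether grouping is worth losing distal enhancers. For broad marrow types, though, gene activity can beat peaks, probably through reduced sparsity, even when a bridge spares me from matching features to RNA.

I will therefore start with counts over the gene body plus 2 kb upstream, defined and normalized the same way throughout. One partial least squares model, trained on the atlas, will score the bridge's RNA. A second will learn those continuous scores from the bridge's gene activity, and each donor cell will take its highest rescaled score. Before tabulating, I will rotate the five batches as bridge and check that gene activity has lower error than peaks, weighting every lineage equally.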